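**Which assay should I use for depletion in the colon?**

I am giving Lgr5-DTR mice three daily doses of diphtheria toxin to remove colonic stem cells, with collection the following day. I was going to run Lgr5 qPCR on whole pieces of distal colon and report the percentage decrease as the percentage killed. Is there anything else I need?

You need an independent cell count. In the stomach corpus, that schedule can remove nearly all chief cells without lowering Lgr5, apparently because survivors turn it up. In situ hybridization also misleads, so ablation there is confirmed by loss of cells stained for gastric intrinsic factor.

Even stomach results vary between labs, and colon may differ, so check first. Collect a short time course, examine crypt bases histologically, and count your target cells with an independent marker suited to colon. Calculate 1 − (cells per crypt ÷ vehicle mean). Trust the qPCR only if it follows that loss.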